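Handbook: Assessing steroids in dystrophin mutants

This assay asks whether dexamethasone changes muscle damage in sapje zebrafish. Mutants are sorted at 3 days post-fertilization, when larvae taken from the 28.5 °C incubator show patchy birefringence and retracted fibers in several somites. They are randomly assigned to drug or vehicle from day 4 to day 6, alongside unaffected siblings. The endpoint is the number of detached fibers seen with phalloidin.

Fix these larvae directly. A final heat challenge is useful when steroid-weakened fibers stay attached in sedentary larvae, leaving every group near zero. These mutants already have retracted fibers at rearing temperature, so there is damage to compare, and heating could push both groups toward the top of the scale.

1. Keep all dishes at 28.5 °C until collection, so that treatment is the only planned difference.
2. Use at least 20 larvae per group across three independent experiments, because severity varies between clutches.
3. Record deaths, since losing the sickest animals can make a treatment look beneficial.
4. Anesthetize in 0.2 mg/mL tricaine to limit struggling, then fix in 4% paraformaldehyde at 4 °C for at least 18 hours.
5. Stain with phalloidin, including unaffected siblings to reveal any handling damage.
6. Count recoiled stumps over the same somites on coded slides, so that neither position nor expectation biases the score.
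7. Compare predefined severity classes by chi-square test. Use an exact test for sparse classes, where the approximation is unreliable.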